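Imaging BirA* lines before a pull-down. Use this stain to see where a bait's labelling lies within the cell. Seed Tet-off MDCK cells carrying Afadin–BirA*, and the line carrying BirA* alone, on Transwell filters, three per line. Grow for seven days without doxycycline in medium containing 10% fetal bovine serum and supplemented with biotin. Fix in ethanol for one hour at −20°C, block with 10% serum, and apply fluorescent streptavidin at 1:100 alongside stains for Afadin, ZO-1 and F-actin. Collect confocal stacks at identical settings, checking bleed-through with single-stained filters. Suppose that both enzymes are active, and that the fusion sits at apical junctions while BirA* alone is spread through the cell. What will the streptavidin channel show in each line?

Let's walk a filter through the protocol, remembering that streptavidin reports biotin wherever it sits. Withdrawing doxycycline turns the enzymes on, and seven days with biotin gives labelled proteins time to wander. Could that erase the pattern? Most would have to leave the junction, whereas the fusion continually labels itself and its resident neighbours. We expect some cytoplasmic haze at worst. The same biotin supplies endogenous mitochondrial carboxylases, so we may see puncta in both lines, but these will not resemble junctions.

Next comes cold ethanol, which precipitates proteins, removes lipids and lets small molecules escape. It leaves the covalent biotin tag intact and retains junctional complexes well. Some soluble protein may wash out, dimming the BirA*-alone line, but a blank image would require nearly all its labelled proteins to go, which is unlikely. Alcohol can also weaken phalloidin staining, if that is our actin probe, without affecting streptavidin.

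Then we block with serum, which contains biotin that could occupy our probe. Roughly, 10% serum contributes nanomolar to tens of nanomolar biotin, while a typical streptavidin stock at 1:100 supplies around a micromolar of binding sites. That is too little competition to matter. The supplemented medium is a richer source, but ethanol, blocking and ordinary rinses of both sides of the filter dilute it away. The filter itself may glow or hold some probe, but it lies below the apical junctions in our stacks, and the single stains cover bleed-through from the other labels.

So in the Afadin–BirA* line we expect a bright apical honeycomb, overlapping Afadin and lying at or just below ZO-1, over weaker cytoplasmic signal. With BirA* alone we expect diffuse cytoplasmic and probably nuclear staining, without selective junctional enrichment. Both may show some mitochondrial puncta, and the stain should work as written.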